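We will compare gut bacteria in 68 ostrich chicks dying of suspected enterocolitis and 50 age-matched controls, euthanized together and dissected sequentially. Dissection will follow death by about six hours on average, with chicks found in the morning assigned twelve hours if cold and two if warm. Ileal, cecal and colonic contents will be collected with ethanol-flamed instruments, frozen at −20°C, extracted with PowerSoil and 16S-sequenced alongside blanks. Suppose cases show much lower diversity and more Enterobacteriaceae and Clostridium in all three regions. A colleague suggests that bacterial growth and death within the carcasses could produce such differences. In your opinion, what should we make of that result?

Your colleague's mechanism is plausible, since Enterobacteriaceae and Clostridium can both multiply in a warm carcass. What matters is how much more opportunity they have in cases. Your controls are euthanized together and dissected in turn, so they also lie dead before sampling. The error will not cancel exactly, because overnight deaths may wait longer and your two- and twelve-hour assignments are crude, but the groups should overlap.

For the remaining difference to explain your result, a few extra hours would have to transform all three regions. That is most conceivable in the ileum, where bacteria are sparser. Cecal and colonic contents are already dense, anaerobic and competing for substrate, and death changes those conditions only gradually while cooling slows growth. Dead bacteria also retain amplifiable DNA for a while. I would expect some drift in proportions, but a large diversity collapse throughout the gut is unlikely over this interval. You can gauge the drift from dissection order in controls, and compare warm, promptly sampled cases with controls that waited as long.

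A difference that cancels less well arises before death. Dying chicks may stop eating, dehydrate and have altered gut transit for days, while inflammation itself favours Enterobacteriaceae. Those effects could be large, but they concern why the living gut changed.

I would read your result as real dysbiosis associated with fatal suspected enterocolitis, with postmortem change a minor contributor, and include estimated delay in the analysis. It does not establish whether the enriched bacteria started the disease or flourished because of it.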